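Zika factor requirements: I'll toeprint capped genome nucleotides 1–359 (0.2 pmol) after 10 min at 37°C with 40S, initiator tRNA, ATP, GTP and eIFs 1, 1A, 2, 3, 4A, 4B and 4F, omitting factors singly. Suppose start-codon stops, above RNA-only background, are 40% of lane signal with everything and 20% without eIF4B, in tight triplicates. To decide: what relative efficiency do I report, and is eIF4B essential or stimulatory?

Your background-corrected fractions give 20/40, or 0.5, and normalising to lane signal takes care of loading differences. One consideration is whether the complete reaction has levelled off by ten minutes. If all the RNA were competent and assembly were first order, 40% and 20% would imply a rate ratio of roughly 0.44, close to the yield ratio. If 40% is instead the ceiling, eIF4B could accelerate assembly by considerably more than twofold. That matters for a claim about rates, which would need a time course, but it doesn't change the measured yield or the substantial assembly without added eIF4B.

The other consideration is eIF4B carried over in native eIF3 or eIF4F. For an essential factor to look merely stimulatory, the contaminant would have to support half the normal yield, or about 0.04 pmol of complex. That is possible with impure preparations but unlikely with well-purified ones, and an immunoblot would settle it if your stocks are uncharacterised. Partial dependence also fits eIF4B's role in enhancing the helicase activity of eIF4A, which is still present along with eIF4F.

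I'd report that omitting eIF4B reduces 48S formation at the start codon to 50% of the complete reaction, with the triplicate spread, measured at ten minutes and 37°C. On this capped 1–359 fragment under your conditions, eIF4B is stimulatory, increasing the yield about twofold, and is not essential.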